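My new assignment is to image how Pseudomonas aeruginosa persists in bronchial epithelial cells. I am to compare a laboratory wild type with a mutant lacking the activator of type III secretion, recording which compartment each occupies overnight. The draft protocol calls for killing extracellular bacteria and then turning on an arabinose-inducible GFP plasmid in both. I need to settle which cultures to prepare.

In strain PAO1, arabinose with pBAD-GFP reduces secretion in broth, and fewer bacteria spread through corneal cell cytoplasm than with a type III secretion promoter reporter. I should expect a narrowed strain difference in airway cells too. I would accept the shared label if induction left both broth secretion and intracellular spread intact, with spread scored by a GFP-independent stain that separates inside from outside bacteria. Meanwhile, I will prepare wild type with the GFP reporter, accepting that it misses secretion-off bacteria, and induce only the mutant, which cannot activate it.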